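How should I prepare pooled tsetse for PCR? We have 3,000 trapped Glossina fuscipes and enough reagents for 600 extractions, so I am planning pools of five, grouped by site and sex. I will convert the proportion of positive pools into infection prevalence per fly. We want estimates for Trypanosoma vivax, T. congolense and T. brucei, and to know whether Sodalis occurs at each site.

Most people would start by crushing five whole flies together, but one fly that merely swallowed trypanosomes last week could then turn the pool positive. Such DNA is reportedly detectable for up to eight days in abdomens, compared with 24 hours in heads. If a tenth of flies carried detectable residue, about 40% of pools could amplify without any infection. Your conversion cannot remove that bias.

Pool five heads with their proboscises instead, using a fresh blade per fly. Freeze, crush and column-purify them, then run ITS1 PCR and a Sodalis haemolysin PCR. This one extract serves all four targets. Keep T. brucei on the panel, as heads carry its DNA far more often than the rarity of gland infections would lead you to expect.

For each trypanosome, calculate prevalence as 1 − (1 − P)^(1/5), where P is the fraction of positive pools. Check that a known positive survives fivefold dilution.

Call the result head positivity, since it overlooks midgut-only infections and can include very recent meals. The timings rest on limited evidence, so save the bodies and compare some matching abdomen pools.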